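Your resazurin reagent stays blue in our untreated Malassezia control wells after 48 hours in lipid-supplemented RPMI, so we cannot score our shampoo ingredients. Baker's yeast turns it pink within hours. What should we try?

My best bet is that the Malassezia is barely growing, since it is slower and fussier about lipids than baker's yeast. Compare cell numbers microscopically with the starting inoculum, and streak a control well onto modified Dixon agar.

- If cells are viable but sparse, use a fresh, well-dispersed inoculum near 100,000 cells/mL and incubate humidified at 32°C for 72 to 96 hours.
- If they still don't multiply, try 0.5% Tween 60, 0.5% glycerol and 0.4% ox bile, since Tween 80 alone suits few species. If your supplement is oleic or palmitic acid in Brij 58, test 1% Tergitol NP-40 as the carrier instead, since M. furfur and M. pachydermatis can fail to grow with Brij.
- If growth is good, add fresh resazurin afterwards and allow up to 24 hours. Baker's yeast in identical medium checks for lipid interference.

Fluorescence (560 nm excitation, 590 nm emission) detects reduction earlier. Failing that, score your ingredients by agar dilution on Dixon.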